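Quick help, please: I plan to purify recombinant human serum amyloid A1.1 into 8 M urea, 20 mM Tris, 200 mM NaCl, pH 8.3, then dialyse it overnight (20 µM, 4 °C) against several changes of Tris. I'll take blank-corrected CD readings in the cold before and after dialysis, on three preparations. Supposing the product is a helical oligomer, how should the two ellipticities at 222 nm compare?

Your first reading is an unfolded baseline only if 8 M urea really removes the protein's structure, since surviving helical oligomers would shrink the change you attribute to refolding. For that to matter, a substantial fraction would have to resist the denaturant. Lipid-free SAA1.1 is small, has no disulfides and is only marginally stable, losing much of its helix near body temperature even without urea. It should be essentially unfolded in 8 M urea, including in the cold. CD also averages over all the molecules, so a trace of surviving structure would barely move the reading.

The ellipticity at 222 nm should therefore be substantially more negative after dialysis in all three preparations. As rough estimates, expect a mean residue ellipticity between zero and −4,000 deg cm² dmol⁻¹ in urea, and between −12,000 and −25,000 afterwards, depending on helix content. At 20 µM in a 1 mm cell, that means going from a few negative millidegrees to roughly −25 to −50.

Use each sample's matching buffer as its blank, and normalise to the protein concentration measured at each stage, because dialysis changes the volume. Urea obscures wavelengths below about 210 nm, but 222 nm is accessible in that cell. After dialysis, you should also see the second helical minimum near 208 nm.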